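What do extra replicates buy you? Imagine measuring how well an introduced protein binds chromosomes after you remove two gene-activating helpers, CBP and p300. Their removal can boost the protein's production, possibly masking a loss of binding. Every replicate would carry the same surplus.

Or imagine ranking oxidants by how strongly they switch on a bacterial gene, using an enzyme as your reporter. They probably impair the enzyme or its manufacture, so you underestimate the response each time. Both treatments reach into the reporting machinery, and repetition only makes the error more precise.

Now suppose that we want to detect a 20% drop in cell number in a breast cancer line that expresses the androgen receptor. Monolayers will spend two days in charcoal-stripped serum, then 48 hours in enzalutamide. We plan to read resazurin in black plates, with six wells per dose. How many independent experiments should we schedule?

Notice that the treated cells manufacture our signal. Whenever that is so, a change in their productivity can pose as a change in the thing we care about. Our dye-reducing enzymes occupy the place of the protein synthesis in those examples. If each cell reduced a quarter more dye, our 20% drop would vanish, however often we repeated it.

In androgen-deprived prostate cancer monolayers, enzalutamide can lift fluorescence without raising DNA or ATP, and cell-free controls miss it. For breast cells, that is only a suspicion. So schedule a pilot with resazurin, DNA and ATP in matched wells at each dose. Divide vehicle-relative fluorescence by vehicle-relative DNA; values consistently above one would expose the bias. Make DNA your endpoint, and calculate the replicates from its variation between experiments.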